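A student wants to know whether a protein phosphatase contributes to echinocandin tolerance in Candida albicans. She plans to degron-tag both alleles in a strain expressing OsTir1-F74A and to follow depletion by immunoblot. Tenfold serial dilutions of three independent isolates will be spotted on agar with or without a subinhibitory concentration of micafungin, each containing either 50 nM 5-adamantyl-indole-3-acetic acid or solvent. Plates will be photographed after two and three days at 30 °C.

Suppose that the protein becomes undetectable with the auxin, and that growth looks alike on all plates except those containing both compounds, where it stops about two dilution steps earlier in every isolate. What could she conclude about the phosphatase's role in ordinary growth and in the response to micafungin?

Let's follow the auxin first. It moves from the agar into the cell, binds the engineered Tir1 and brings the tagged phosphatase to the degradation machinery. Could it also act elsewhere and sensitize the fungus to micafungin? Natural auxin can affect fungal growth and filamentation, but generally at tens of micromolar to millimolar levels. We have 50 nM of an analogue matched to the F74A pocket, roughly a thousandfold or more below that. It would have to cause an approximately hundredfold shift in spotting with micafungin while doing nothing visible alone. That is unlikely, and an untagged Tir1 strain on the same plates would confirm it cheaply.

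Now we follow the protein. Tagging could weaken it, but the solvent plates carry the same tagged protein and grow well even with micafungin, so the difference tracks induced degradation. Could some be left behind? Undetectable on a blot doesn't mean absent, and a small residue over three days might support ordinary growth. That limits any claim that the gene is completely dispensable, but it would tend to shrink the drug phenotype and would not create it.

Finally we follow the cells into the photograph. Two tenfold steps mean that roughly a hundred times more inoculum is needed for visible growth. The missing colonies could be dead or merely slow, so we are measuring growth under drug, without separating a lower MIC from reduced tolerance above the MIC.

She can reasonably conclude that normal phosphatase levels are unnecessary for ordinary growth on this medium at 30 °C, within the resolution of spotting, but are needed to withstand otherwise subinhibitory micafungin. Depletion reproducibly makes the cells hypersensitive, supporting a role in the protective response to this echinocandin. A claim about tolerance in the strict sense would additionally need growth or survival measurements above the MIC.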